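Face-adjustment tasks measure what body weight people find attractive. With frontal photographs, group after group of women slims men's faces, but with 3D models seen from two angles that preference vanishes. The reason is unknown, and recruiting more photograph raters would never reveal the difference.

Repeated simulations of a cyclic peptide can also agree, all on one wrong shape, because each faces the same barrier to rearranging its backbone. A different protocol can release it. In both cases, agreement was tested with an influential condition left unchanged.

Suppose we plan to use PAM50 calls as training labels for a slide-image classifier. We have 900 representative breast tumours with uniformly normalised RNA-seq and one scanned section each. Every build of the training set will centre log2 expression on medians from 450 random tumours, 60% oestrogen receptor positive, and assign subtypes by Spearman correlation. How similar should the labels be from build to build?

Within a build, one chance selection is frozen, so its contribution to error goes unmeasured. It occupies the place of the face format or the simulation protocol. Cross-validating the image model would treat the labels as certain, and we might blame the model for misses on tumours whose labels are a toss-up.

Expect about 5% of labels to change, despite the subset's size and receptor matching, because many tumours fit two centroids almost equally. Unlike the format effect, this has a known source, and the following procedure reduces it to about 1%.

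1. Treat the median-based calls as provisional.
2. Across all 900 tumours, find each gene's mean within each subtype.
3. Take the unweighted average of those means, leaving out Normal-like if it is scarce.
4. Subtract it from the original log2 values and assign subtypes again.
5. Rebuild from ten random subsets, and flag labels that still change before training.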